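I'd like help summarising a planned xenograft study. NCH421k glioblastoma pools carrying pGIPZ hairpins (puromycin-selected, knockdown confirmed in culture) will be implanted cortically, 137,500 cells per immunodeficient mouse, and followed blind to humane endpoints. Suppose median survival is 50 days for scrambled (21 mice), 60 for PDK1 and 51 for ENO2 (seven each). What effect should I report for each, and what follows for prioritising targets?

Your knockdown is confirmed in culture, but the tumours then grow for seven weeks or more without puromycin. The pGIPZ CMV promoter can be silenced, and weakly expressing cells in a pool can take over, so it is worth asking how much benefit that could hide.

As a rough estimate, growing from 137,500 cells to a lethal burden of tens of millions takes about nine net doublings, or five to six days each. If knockdown stopped growth completely but a quarter of the cells escaped, you would still see about an eleven-day delay. Escape could therefore make PDK1's benefit an underestimate. To shrink a strong ENO2 dependency to one day, however, nearly 90% of cells would need to escape from the outset, or silencing would need to be early and widespread. That is less likely in a selected, validated pool, particularly when the same vector yields a delay with PDK1. A modest ENO2 effect could more easily be missed with seven mice.

The other limit is what each hairpin tells you about its target. ENO1 usually supplies most enolase activity in glioma cells, so little effect from ENO2 knockdown is biologically plausible and would not show that enolase itself is dispensable.

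Report a 10-day, or 20%, increase in median survival for PDK1 knockdown (60 versus 50 days), and no evident benefit for ENO2 knockdown (51 versus 50 days, or 2%). Add confidence intervals and log-rank results from the individual survival times, since medians alone cannot establish significance. Prioritise PDK1, with an independent hairpin or rescue as the next step. ENO2 ranks lower in this model, although you should check that its protein is still suppressed in endpoint tumours before calling it dispensable. Both figures describe these knockdown pools, and complete, sustained inhibition could achieve more.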